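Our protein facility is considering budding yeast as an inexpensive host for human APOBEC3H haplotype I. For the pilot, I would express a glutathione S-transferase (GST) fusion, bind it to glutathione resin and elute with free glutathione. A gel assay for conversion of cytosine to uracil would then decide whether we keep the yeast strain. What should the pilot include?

It should include a reaction with fresh, washed resin alongside the eluate. When this fusion comes from Sf9 insect cells, it edits DNA on the resin but shows no detectable activity after elution. Yeast-made protein may or may not share that behavior, but if it does, testing only the eluate would make you discard a productive strain.

First, prepare the fusion and its inactive E56A mutant in parallel. Mutant resin will show whether anything carried over from yeast produces a signal. Schedule the assay straight after purification, because resin-bound enzyme from Sf9 cells deteriorates at 4°C.

Next, elute only half of the wild-type resin. Compare bound and eluted protein on a stained gel so that you can use equal amounts. If the eluate band is faint, improve recovery before continuing, since too little enzyme could itself explain an empty lane.

Exchange the eluate into 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT, and make the resin a 50% slurry in the same solution. This removes buffer differences from the comparison.

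Then start all reactions together, using 100 nM fluorescent single-stranded DNA whose sole cytosine has thymine just before it. Try 18 µL of enzyme sample and 2 µL of 1 µM DNA at 37°C, and allow two hours. Add uracil DNA glycosylase, follow with mild alkali, and separate the DNA on a denaturing gel. Editing appears as a shorter band. Process a uracil-containing oligonucleotide too, to confirm that the cutting steps work.

If neither sample gives product, examine the buffer, the preparation and the detection step before rejecting yeast. If the eluate is active, supply it under the conditions you tested. If only the resin is active, keep the strain and supply freshly loaded resin.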